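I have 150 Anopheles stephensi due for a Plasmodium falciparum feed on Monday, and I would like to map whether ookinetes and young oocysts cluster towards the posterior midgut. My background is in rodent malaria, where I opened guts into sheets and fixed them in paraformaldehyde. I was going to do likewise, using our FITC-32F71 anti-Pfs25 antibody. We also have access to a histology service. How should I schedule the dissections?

An antibody map shows only parasites whose epitope survived preparation, and the one 32F71 binds apparently does not survive paraformaldehyde. Your sheets could be full of invisible ookinetes and match uninfected controls perfectly. This rests on limited evidence, so first compare fixed and unfixed portions of known positive material. Even brief prefixation needs checking.

On Tuesday, at 28–32 hours, collect blood-filled guts for complete, oriented series of 2 µm sections. Allow 300–400 sections per gut. Stain with Giemsa and read at 400–1000×, tracing parasites between sections so each counts once. Record position along the gut, and separate parasites that have not entered the epithelium, those inside it and oocysts. Sheets would require separate validation of another antibody, acetone fixation or staining before fixation.

At 56–62 hours, stain whole, unfixed guts in detergent-free PBS. Titrate the antibody, trying 30 minutes at room temperature initially. Wash, mount with the posterior end identified and map green-rimmed basal oocysts promptly within containment.

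Save mosquitoes for day 10. Abundant oocysts then would mean that blank early preparations had missed parasites.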